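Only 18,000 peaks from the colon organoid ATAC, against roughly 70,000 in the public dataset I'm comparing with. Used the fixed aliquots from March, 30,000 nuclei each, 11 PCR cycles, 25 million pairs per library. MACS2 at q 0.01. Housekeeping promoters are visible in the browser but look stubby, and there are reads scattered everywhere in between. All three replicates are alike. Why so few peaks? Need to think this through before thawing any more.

Stubby promoters with reads everywhere mean high background is probably hiding the weaker peaks. Matching replicates suggest a shared preparation problem.

- Dead cells or nuclei damaged by freezing are my first suspect. I'd remove Matrigel and luminal debris, require 85 to 90% viability and use Omni-ATAC.
- Overfixation or incomplete reversal comes next. I'll check the March conditions and that tagmentation was followed by overnight reversal at 65°C with SDS and proteinase K.
- Tagmenting fixed nuclei at the usual 37°C can weaken promoter signal. Using 55°C may sharpen it, though that's uncertain in organoids, adds mitochondrial reads and may not restore distal peaks.

Before thawing, I'll downsample the public data to my usable depth and compare peaks, TSS enrichment and duplication through one pipeline. Low enrichment would confirm background, while high duplication suggests poor recovery.

Then I'll inspect one aliquot's nuclei and test it beside fresh organoids, fixed and unfixed, trying both temperatures on the fixed samples. If only March fails, I'll harvest again. If both fixed preparations fail at both temperatures, I'll drop fixation.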